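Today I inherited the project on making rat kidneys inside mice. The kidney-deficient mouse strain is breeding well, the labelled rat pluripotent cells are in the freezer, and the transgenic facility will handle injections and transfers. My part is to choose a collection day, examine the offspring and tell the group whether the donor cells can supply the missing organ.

A quick count near term could have me declaring failure after every rescued embryo had died. Kidneys seem to require roughly 30–40% rat cells in the tail, and such embryos apparently do not outlast E14.5. I will therefore collect at E13.5, genotype everything, measure tail chimerism by flow cytometry and plot kidney number against it. That also checks the threshold, which is thinly supported. If no null gets that high, I cannot interpret missing kidneys. For later differentiation, I will culture rudiments on filters for five to seven days.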